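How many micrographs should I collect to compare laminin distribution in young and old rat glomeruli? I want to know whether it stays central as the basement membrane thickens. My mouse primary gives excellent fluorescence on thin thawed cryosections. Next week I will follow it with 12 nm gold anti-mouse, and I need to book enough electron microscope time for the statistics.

**Best answer:** That depends on particle density, so settle the labeling first. Gold secondaries can leave basement membrane almost empty despite excellent fluorescence, probably because they penetrate it poorly. After your primary, apply unconjugated goat anti-mouse IgG as a bridge, followed by gold anti-goat IgG, washing between layers. Avoid goat serum in the block. The benefit is not established for every protein, so pilot this beside your original scheme. Count particles per micrometer of membrane, check background without primary, and use those counts to estimate how many images each animal needs.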